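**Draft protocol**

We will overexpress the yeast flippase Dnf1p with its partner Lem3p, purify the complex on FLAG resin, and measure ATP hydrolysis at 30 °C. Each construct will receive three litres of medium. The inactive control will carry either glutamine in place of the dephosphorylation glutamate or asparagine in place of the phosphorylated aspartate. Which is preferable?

**Comments**

Both options presume a selective defect, but functions built on common structure often fail together. Mutants of ATG2A designed to stop lipid transfer, for instance, can also weaken its membrane tethering. Here the extra loss could be expression, depleting associated contaminants whose activity you would then attribute to Dnf1p.

In the related Drs2p–Cdc50p, the aspartate mutant D560N expresses and yields very little of either subunit, while E342Q purifies normally. Favour the glutamate mutant, but verify this for Dnf1p.

1. Pilot both mutants beside wild type.
2. Blot both subunits in eluates representing equal culture volumes.
3. Scale up the glutamate mutant if its yield is normal and lipid-stimulated activity is absent.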